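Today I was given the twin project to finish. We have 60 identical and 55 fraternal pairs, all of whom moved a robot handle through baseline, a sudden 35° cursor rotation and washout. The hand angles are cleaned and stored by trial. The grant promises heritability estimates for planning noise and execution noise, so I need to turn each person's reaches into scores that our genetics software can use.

My heritabilities will only mean what these scores mean. A two-rate fit with unchanging variances is tempting, but planning noise seems to increase with the size of the fast state, x_f. Leaving that out shifts planning variability into the execution score, so twins who learn alike could appear to share execution noise. Well-fitted learning curves would not warn me.

I will therefore fit each twin by Kalman likelihood with execution variance σ², slow planning variance s² and fast planning variance s² + κ²x_f². For x_f², I will substitute the state's squared predicted mean plus its variance.

This form rests on limited evidence, so it must beat κ = 0 versions with constant or error-dependent execution noise. I expect AIC to be close. More informative is the lag-one autocovariance of data minus noise-free trajectory, taken in running 21-trial windows, averaged over people and set beside matching simulations. Planning deviations linger and raise it during early learning, while execution slips trigger reversals and reduce it.

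If scaling holds up, I will export σ² and trial-averaged fast planning variance, after checking their recovery in simulations. I must note that the latter may partly reflect conscious re-aiming.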